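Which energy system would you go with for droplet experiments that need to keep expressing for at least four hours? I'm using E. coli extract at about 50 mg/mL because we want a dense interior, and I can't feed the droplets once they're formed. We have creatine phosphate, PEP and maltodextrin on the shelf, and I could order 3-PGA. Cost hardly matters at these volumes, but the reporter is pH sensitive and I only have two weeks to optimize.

I'd order 3-PGA. It generally sustains expression longer than PEP or creatine phosphate and acidifies less than maltodextrin. Four hours at 50 mg/mL is still ambitious, because dense extract burns fuel quickly.

Start with 30 mM 3-PGA, 100 mM HEPES at pH 8, about 0.3 mM each of NAD and CoA, and 2 to 3 mM of each amino acid. Omit PEG and run at 29 °C. Add NTPs separately, since extract this dense can yield poorly at standard levels (1× is 1 mM each ATP and GTP, 0.67 mM each CTP and UTP).

1. While waiting for delivery, test 60 mM creatine phosphate with about 0.1 to 0.25 mg/mL creatine kinase. This is your fallback if acidification dominates, though phosphate buildup limits its lifetime. I'd skip PEP, which is spent too quickly.
2. In the first week, try 1×, 2× and 3× NTPs at 30 and 50 mg/mL extract with each fuel, as the optimum varies and more may not prolong expression. At the best level, compare 30 and 45 mM 3-PGA across 4 to 20 mM magnesium, which NTPs bind. Use sealed, full wells to approximate limited oxygen, and measure pH at the end.
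3. If expression stops early but pH holds, add 10 to 20 mM maltodextrin, in glucose equivalents, to recycle phosphate.
4. Spend the second week in droplets, mixing cold just before encapsulation. Include some containing premade reporter to expose pH drift or bleaching.

Judge by the rate between hours three and four, allowing for reporter maturation. If nothing lasts, use 20 to 30 mg/mL extract, retune NTPs and add Ficoll 70 for density, provided inert crowding suits your question.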